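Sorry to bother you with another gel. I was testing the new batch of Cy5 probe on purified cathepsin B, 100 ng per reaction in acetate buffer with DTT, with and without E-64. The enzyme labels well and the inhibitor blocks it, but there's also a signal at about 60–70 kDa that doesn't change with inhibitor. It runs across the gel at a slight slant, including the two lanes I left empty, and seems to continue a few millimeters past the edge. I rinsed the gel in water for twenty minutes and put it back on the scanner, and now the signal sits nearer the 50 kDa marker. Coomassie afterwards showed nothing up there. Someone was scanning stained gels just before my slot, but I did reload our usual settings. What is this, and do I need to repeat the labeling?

This is almost certainly residue on the scanner glass, probably from the stained gels, since Coomassie fluoresces strongly in the Cy5 channel. A signal that extends past the gel edge and shifts against the markers when you reposition the gel isn't in your samples. You don't need to repeat the labeling.

- Scan the empty bed at the same settings to confirm it.
- Clean the glass and any tray with water, then 70% ethanol if the manufacturer allows, using lint-free wipes. Rescan it empty.
- If the streak persists, ask whoever maintains the scanner to check the underside of the glass.

Keep your original scans, because the Coomassie now in your gel will interfere with rescanning. For a clean figure, run any leftover reaction and scan before staining.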